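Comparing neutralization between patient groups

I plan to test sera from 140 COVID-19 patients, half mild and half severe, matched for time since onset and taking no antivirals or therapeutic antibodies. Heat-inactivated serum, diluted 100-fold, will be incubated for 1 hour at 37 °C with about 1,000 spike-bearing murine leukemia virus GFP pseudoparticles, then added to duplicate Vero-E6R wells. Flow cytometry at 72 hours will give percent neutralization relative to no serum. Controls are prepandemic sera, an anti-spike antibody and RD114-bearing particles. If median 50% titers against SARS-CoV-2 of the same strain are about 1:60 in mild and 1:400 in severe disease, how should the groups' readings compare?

The severe group should read clearly higher, with a median of roughly 80% neutralization against roughly 35–40% in the mild group.

Your 1:100 dilution falls between the two median titers. A typical mild serum is diluted beyond its 50% point and supplies 0.6 times the concentration needed for half inhibition, while a typical severe serum supplies four times that concentration. For a simple inhibition curve with a slope of one, percent neutralization is 100 × titer/(titer + 100), giving about 38% and 80%. Steeper curves would widen the gap. Pseudoparticle and live-virus titers are not identical, so these figures are approximate, but both largely reflect antibodies blocking spike-mediated entry, and the ranking should carry over.

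Serum could also lower the GFP signal by acting on the retroviral particle or the cells, but that is unlikely to matter here. Heat inactivation removes complement activity, the serum is well diluted, and no patient is taking antivirals or therapeutic antibodies. The RD114 particles would reveal inhibition unrelated to spike, while prepandemic sera define the background. Matching for time since onset also keeps the comparison from simply reflecting later sampling in one group.

Individual readings will overlap, with weak sera near background and the strongest near 100%. With 70 patients per group, a rank-based comparison should readily detect the difference, although it will be in percent inhibition and will not reproduce the nearly sevenfold ratio of titers.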